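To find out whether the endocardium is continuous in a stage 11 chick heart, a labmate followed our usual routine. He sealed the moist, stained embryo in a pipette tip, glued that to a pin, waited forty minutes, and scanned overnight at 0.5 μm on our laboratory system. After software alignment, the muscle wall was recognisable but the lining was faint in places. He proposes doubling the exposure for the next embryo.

I would change the mount before lengthening the scan. More exposure reduces noise, but it also prolongs radiant heating near the source, which can weaken and distort the image of a single-cell sheet by moving the tissue itself. Glue and waiting do not block that heat, and alignment cannot reopen a collapsed membrane. The faint patches do not yet demonstrate real gaps.

He should let a new embryo set in just-melted cocoa butter in a 4 mm straw. He need not fear crystal grain, because the butter reconstructs smoothly at this voxel size and suits intensity segmentation. Most importantly, he should cover the specimen region with several layers of reflective Mylar, taped clear of the field, to reflect heat with little X-ray loss. He should then test a complete turn for clearance, equilibrate, and look for movement between matching projections minutes apart. Persistent movement calls for extra layers or distance.

How much this helps is uncertain, which a spare scanned covered and then uncovered can clarify. Any remaining gaps need histological confirmation.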